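It is easy to blame a bad batch of enzyme when USER II fails to open the hairpin adapters on a sequencing library. Yet the same enzyme works once the DNA is moved from the spent joining reaction into fresh buffer. Some unidentified leftover is probably responsible.

Nanopore sequencers can be let down in a similar way. Stripping human cells from a blood culture sounds helpful, but can give extracts that rapidly put the pores out of action, probably through contamination. Each time, the target's companions seem to decide whether the next step works.

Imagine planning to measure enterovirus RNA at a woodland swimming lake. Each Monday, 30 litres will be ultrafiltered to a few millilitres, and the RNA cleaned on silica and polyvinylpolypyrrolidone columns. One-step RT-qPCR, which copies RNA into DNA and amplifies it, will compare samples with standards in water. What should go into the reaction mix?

A sensitive reaction is about to receive a heavily concentrated sample, and whatever was concentrated alongside the target may obstruct it. The counterpart of those sequencing leftovers is humic matter from rotting leaves, which can slip through both columns and make the lake seem cleaner than it is.

Here there is no optional step to drop, and purification has already been done, so additives come next. The customary one, bovine serum albumin, may barely help alone. Use it at 400 ng/µL, but also include T4 gene 32 protein at 25 ng/µL, in samples and standards alike. This can advance detection by five to eight amplification cycles. Support is thin and inconsistent, so test it by adding known viral RNA to extract and water, and treat negatives from extracts still over two cycles late as inconclusive.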